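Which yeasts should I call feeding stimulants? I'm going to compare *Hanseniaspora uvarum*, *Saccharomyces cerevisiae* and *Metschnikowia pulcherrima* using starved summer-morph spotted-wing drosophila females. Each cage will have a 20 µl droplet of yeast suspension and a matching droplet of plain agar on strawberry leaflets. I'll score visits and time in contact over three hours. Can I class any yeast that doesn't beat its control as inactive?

No, because the flies respond to agar itself. Given agar and water in this kind of cage, they go to agar at least five times as often and spend upwards of ten times as long there. It might have a taste or odor of its own, though that is speculation. With summer morphs, yeast doesn't necessarily beat agar clearly even when average contact time is about double, so an unclear result wouldn't show inactivity.

Give each yeast about eight cages against agar and eight against water that you keep topped up. Add about eight with agar against topped-up water. Try 12% agar first, making sure without flies that it stays intact for the session. Read each pairing on its own, with no background subtraction, since the neighboring droplet affects agar visits.

Should the two blanks draw much the same response, use replenished water. Should agar come out ahead and change which yeasts pass, present both sets of results and offer an inert bead to see whether a mere object does as well.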